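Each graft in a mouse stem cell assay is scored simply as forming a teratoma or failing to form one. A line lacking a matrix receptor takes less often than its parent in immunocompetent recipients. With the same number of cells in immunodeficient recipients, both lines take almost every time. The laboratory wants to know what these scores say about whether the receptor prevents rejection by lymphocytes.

Assume each of N cells independently founds a graft with probability p. The chance of a take is approximately P = 1 − exp(−Np).

Once Np exceeds five, P exceeds 99%. A permissive host can push both lines past that point even if their founding probabilities differ tenfold. Uniform success therefore cannot show that removing lymphocytes repaired the defect.

Now divide N by ten. Hypothetical Np values of fifty and five become five and 0.5, giving take probabilities of about 99% and 40%. Cells may cooperate, so check this idealized model against actual dilutions.

Accordingly, graft both lines into immunodeficient recipients in descending tenfold steps. Find where the parent still takes reliably and the knockout falters. Retest there with about ten new recipients per group, including a receptor-restored line, and report the whole series.

Confirmed separation reveals a function beyond avoiding adaptive rejection. Measuring any additional immune effect requires both hosts at matching cell numbers. Favor rejection as the explanation only if the lines remain equivalent near the parent's take threshold and knockout grafts in normal recipients establish before being lost.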